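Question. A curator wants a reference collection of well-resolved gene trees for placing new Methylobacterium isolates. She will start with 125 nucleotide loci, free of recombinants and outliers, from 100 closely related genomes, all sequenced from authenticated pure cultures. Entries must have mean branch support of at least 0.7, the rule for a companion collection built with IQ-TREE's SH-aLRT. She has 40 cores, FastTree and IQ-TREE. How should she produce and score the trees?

Model answer. Mixed or misidentified strains are the familiar danger in a reference collection, but these cultures are pure and authenticated. The subtler issue is that she inherits a numerical rule while being free to choose how the number is calculated. Different calculations can award different scores to identical data, so keeping the number does not necessarily keep the standard.

With close bacterial relatives, FastTree gives much higher supports than IQ-TREE, probably as a result of its less well-fitting fixed model. Choosing it for speed would admit nearly every locus at 0.7, instead of about half. Users would trust the two collections equally, although one had barely been vetted.

To keep the rule effective, she should run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on each locus, 40 at once. This is several times slower, but practical on her machine. Each score is the sum of internal supports divided by the number of internal branches, unsupported ones included, and then by 100. She should admit trees reaching 0.7 and record the program and model with each entry.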